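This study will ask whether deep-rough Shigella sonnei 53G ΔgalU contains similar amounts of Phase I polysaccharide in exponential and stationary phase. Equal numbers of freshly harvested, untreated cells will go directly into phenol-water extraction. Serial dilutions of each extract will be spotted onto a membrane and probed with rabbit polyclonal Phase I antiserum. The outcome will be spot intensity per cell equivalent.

**Sample handling and analysis.** This mutant needs formalin fixation ahead of washing when intact cells are stained for flow cytometry, because live cells then give low, irregular signals despite making capsule. In the present design, the antiserum meets extracted polymer on a membrane. No intact cell is stained, so that requirement does not apply.

We will therefore extract unfixed cells as usual. We will subtract membrane background, retain the dilutions within the linear range, and compare the two growth phases by intensity per cell equivalent.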